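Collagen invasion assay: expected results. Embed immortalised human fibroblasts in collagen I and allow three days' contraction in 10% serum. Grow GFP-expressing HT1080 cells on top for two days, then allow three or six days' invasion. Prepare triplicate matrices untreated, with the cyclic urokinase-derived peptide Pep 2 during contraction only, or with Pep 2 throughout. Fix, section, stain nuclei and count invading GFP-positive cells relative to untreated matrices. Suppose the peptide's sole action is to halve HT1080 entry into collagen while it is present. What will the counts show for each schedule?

This assay has two stages. First, fibroblasts pull on and remodel the collagen, producing a dense matrix. HT1080 cells are then seeded on top and move down into it, and their GFP distinguishes them from the resident fibroblasts in sections. Treatment during contraction alone tests for a lasting effect on the fibroblasts or matrix, while continuous treatment also exposes the tumour cells.

Under the stated assumption, the peptide does nothing to the fibroblasts, so all three sets of matrices will contract equally and have the same structure. The contraction-only schedule could affect invasion only if enough peptide stayed in the gel to act on HT1080 cells later. Collagen gels are mostly water, however, and a small soluble peptide diffuses out of a millimetre-scale gel in roughly hours. Transfer to fresh medium dilutes it greatly, and two days of surface growth precede the invasion period. Without unusually tight binding to the matrix, which nothing here suggests, carry-over is too small and brief to affect the counts appreciably.

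With Pep 2 present throughout, cells enter at half the usual rate. Growth and survival are unaffected, so the same surface population is available, and cells that have entered multiply as they do in controls. Halving entry therefore approximately halves the number found inside. Absolute counts will rise between days three and six in every group, while the proportions between groups stay about the same.

Matrices treated during contraction only should give about 100% of the untreated count at both three and six days. Matrices treated throughout should give about 50% at both times. For example, if untreated sections contain 100 invading cells at day three and 200 at day six, expect roughly 100 and 200 with contraction-only treatment, and 50 and 100 with continuous treatment.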